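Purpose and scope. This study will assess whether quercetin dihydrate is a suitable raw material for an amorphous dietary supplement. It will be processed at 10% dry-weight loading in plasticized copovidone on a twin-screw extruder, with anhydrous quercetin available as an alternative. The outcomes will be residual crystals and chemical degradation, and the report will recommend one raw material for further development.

A standard screen would extrude a premix of each form and discard whichever left crystals, but that could eliminate the hydrate merely because of how it was fed. Carbamazepine dihydrate becomes amorphous near 60 °C when kneaded into molten carrier, unlike its anhydrous form, and practitioners find that premixing takes the benefit away. The benefit is established only for slurry-made material at 10% in Soluplus and vitamin E succinate at 18 mm scale. We will therefore test whether it carries over to quercetin.

The principal arm will receive dihydrate from a second feeder after the polymer and plasticizer have fully melted. A 90° kneading element will sit just beyond the feed port, next to a large-pitch conveying element. The port, later zones and die will be cooled as far as torque safely permits. If the cooled copovidone is too stiff and cannot be plasticized enough, we will extrude hot, subject to quercetin tolerating the temperature.

One control will receive anhydrous quercetin at the same port. The other will receive dihydrate premixed with the carrier at the main throat. All arms will share the screw layout, speed, throughput, temperature profile and loading, corrected for water of hydration.

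An arm will pass if polarized light microscopy shows no crystals and HPLC shows no degradation. Diffraction will be supporting evidence only, because it can overlook trace crystals. The chemical assay is particularly relevant to the premix, which passes through the melting zones.

The analysis will select a process and will make no claim about mechanism. If every arm contains crystals, we will repeat the comparison with lower loading or stronger mixing. If a control passes, we will recommend that simpler option. If only the principal arm passes, we will recommend the dihydrate with downstream feeding. The selected product will then advance to residual water, dissolution and storage stability measurements.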